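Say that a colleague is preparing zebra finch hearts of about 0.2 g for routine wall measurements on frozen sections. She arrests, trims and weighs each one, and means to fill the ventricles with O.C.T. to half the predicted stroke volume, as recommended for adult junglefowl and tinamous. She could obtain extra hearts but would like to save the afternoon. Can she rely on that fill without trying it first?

No, because the half fill is known to work in ventricles of roughly one to a few grams, and hers are far smaller and from another species. She is right to avoid a whole stroke volume, which can burst a bird's right ventricular wall at freezing.

She should give a few extra hearts 0.0875 × M^1.05 mL per ventricle, with M in grams, or about 16 microlitres. She should inspect the right wall before freezing and once cut. Tears call first for less medium, and collapsed cavities for a leak check before adding any. Once walls hold and chambers are clear, she should keep that fraction throughout.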